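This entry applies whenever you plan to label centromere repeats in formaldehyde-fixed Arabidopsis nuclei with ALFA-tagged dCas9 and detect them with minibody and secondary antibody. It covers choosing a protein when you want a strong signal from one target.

Use six tags at each terminus.

1. Choose this over three at each, because relative signal rises almost proportionally from three to twelve tags, so you get about double.
2. Avoid twelve at each, which appears dimmer on visual inspection alone, for uncertain reasons.
3. Compare equimolar 6+6 and 3+3 at matched exposures with a no-guide control, so that differences reflect the protein.
4. Read antibody, tracrRNA and background separately, because weaker tracrRNA inflates the ratio.
5. Keep 6+6 if antibody signal roughly doubles and the other two hold steady.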